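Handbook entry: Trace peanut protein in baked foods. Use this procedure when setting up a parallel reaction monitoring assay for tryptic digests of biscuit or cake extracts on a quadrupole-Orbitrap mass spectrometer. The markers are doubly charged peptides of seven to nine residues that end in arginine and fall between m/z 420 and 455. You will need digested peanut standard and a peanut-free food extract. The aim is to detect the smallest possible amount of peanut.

1. Check the instrument model. On a Q Exactive Plus, such markers usually give the most fragment signal at a direct collision energy (CE) of 10-12. The customary normalized collision energy (NCE) of 27 converts to roughly double that and costs sensitivity. Other models may benefit too, so first compare direct CE 10, 12, 16 and 20 with their usual setting, in random order.
2. On the Q Exactive Plus, inject the standard at direct CE 10, the minimum. Searching around the converted value would miss the optimum.
3. Add 2 per injection until signal clearly drops, because each marker has its own best setting. The summed area of its ten strongest fragments makes a convenient score.
4. Run any NCE comparison as its own series, because converted settings are not reliable substitutes. Direct CE nearly always reaches higher.
5. Inspect blank and spiked food extract, since interference can masquerade as peanut signal. If you change quantifier, follow the new ion's energy curve.
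6. Save each marker's best energy. When signal only declines, record a maximum at the instrument limit and use 10.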